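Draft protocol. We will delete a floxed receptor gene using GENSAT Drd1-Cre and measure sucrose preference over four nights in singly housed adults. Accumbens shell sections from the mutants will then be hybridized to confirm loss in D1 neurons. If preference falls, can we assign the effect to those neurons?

Comments. The attribution hangs on a single identifier. When other groups share an identifier, their properties get booked to the wrong account. Thus Listeria of lineage III can pass for lineage I by carrying the same PCR marker.

D2 neurons could be similarly hidden here, exaggerating the role of D1. This driver can deplete a floxed mRNA in most shell D2 cells, although the evidence is limited to one gene.

1. Process mutant, Cre-negative and germline-null sections together, co-labeling Drd1 and Drd2.
2. Take background from the null, where roughly a fifth of cells may score positive.
3. Score blind, placing each population between its null and Cre-negative values.
4. If both lose signal, do not assign the behavior to D1 neurons alone.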